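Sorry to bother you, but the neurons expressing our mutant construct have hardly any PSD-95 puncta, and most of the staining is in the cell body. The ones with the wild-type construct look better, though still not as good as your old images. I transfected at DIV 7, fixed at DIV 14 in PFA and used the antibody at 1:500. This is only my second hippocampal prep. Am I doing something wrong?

Probably not. The gap between constructs may be a real effect of the mutant, and DIV 14 is early for strong PSD-95 puncta, which could explain the weaker wild type.

First, look at untransfected neurons on the same coverslips.

- If they have good puncta, suspect the mutant or overexpression. Compare cells with similarly low expression, and try half the DNA. A deficit that persists in healthy, dim cells is probably real.
- If they also have few puncta, the culture may be immature or stressed. Fix at DIV 18 to 21, match the plating density used for the old images, and return cells to conditioned medium after transfection. Beaded dendrites point to poor health.
- If they look healthy and have good synapsin puncta but weak PSD-95, suspect fixation. Limit 4% PFA with 4% sucrose to 10 minutes, or try methanol at −20°C for 10 minutes. Methanol quenches GFP, so you would need to stain for it. Your 1:500 dilution is reasonable.

Next time, include an empty vector control, co-stain for MAP2 and synapsin, and image everything with identical settings. Count puncta per length of dendrite, blinded, across three preps. If both constructs still look worse than empty vector, use a weaker promoter or express for only two or three days.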